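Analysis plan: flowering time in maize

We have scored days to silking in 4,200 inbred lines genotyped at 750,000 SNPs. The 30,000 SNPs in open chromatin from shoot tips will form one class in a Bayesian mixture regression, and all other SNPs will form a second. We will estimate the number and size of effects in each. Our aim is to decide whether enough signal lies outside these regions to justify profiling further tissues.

The decision will rest on a simulated benchmark. Raw BayesRC counts are insufficient because weak effects within open chromatin can be assigned to linked SNPs in the much larger class, creating apparent outside signal. This leakage ranges from slight to severe in cattle simulations, and we cannot assume its size in maize.

We will build phenotypes from the actual genotypes of all 4,200 lines, retaining our annotation and the estimated heritability. The share of causal variants in open chromatin will be 100%, 90%, 75%, 50% or 25%, with ten replicates each. Every replicate will be fitted like the real trait, and we will report all shares whose counts by class and component are compatible with ours.

If 100% is compatible, outside counts will not be used to justify more tissues, nor will we claim the annotation is complete. If only lower shares are compatible, we will infer missed signal. Large outside effects weakly linked to the annotation will receive priority for follow-up when inclusion probabilities summed over 50 kb support them.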